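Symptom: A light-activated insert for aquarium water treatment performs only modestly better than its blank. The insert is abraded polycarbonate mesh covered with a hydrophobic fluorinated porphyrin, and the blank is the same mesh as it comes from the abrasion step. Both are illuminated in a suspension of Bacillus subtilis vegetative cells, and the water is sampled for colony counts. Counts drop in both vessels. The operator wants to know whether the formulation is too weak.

Likely cause: The blank may be removing cells by a route that the finished insert lacks. Rough polymer can trap bacteria, while a fluorinated coating can almost abolish that trapping despite being hydrophobic. Deducting the blank then makes a good formulation look weak. Deducting a blank that loses half its cells costs 0.3 log.

Test: Incubate both meshes with and without light, using at least three vessels per condition. Keep mesh quantity, roughness, aeration, temperature and timing alike. Express each loss as log10(starting count / ending count).

Correction: Take lit minus dark for the insert, and do the same for the blank. Subtract the blank's difference from the insert's difference. Provided the losses are independent, this is the photosensitized kill. When the darkened insert removes almost nothing and light makes no difference to the blank, the insert's full reduction stands.

Limits: Reduced attachment is not established for this organism or coating, and fouling may change it. If the darkened insert removes many cells, detach and plate them, then compare total survivors before reformulating.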